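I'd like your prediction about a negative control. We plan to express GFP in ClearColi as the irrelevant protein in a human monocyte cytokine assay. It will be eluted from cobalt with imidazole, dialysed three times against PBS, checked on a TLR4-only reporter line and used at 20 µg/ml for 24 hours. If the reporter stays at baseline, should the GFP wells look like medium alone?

Imidazole carryover is the usual concern, but three rounds of dialysis will deal with it.

I'm more interested in your using one specific response to vouch for general inactivity. Whenever a signal requires something beyond the event of interest, some real events leave no trace. Yeast geneticists see this when colonies that have correctly rebuilt a broken gene fail to grow on the plates meant to count them. Nobody knows why, but sequencing reveals the repair.

Your reporter requires action through TLR4, whereas monocytes also answer to other bacterial products. Cobalt-purified ClearColi protein can activate monocytic cells with no TLR4 signal, probably because lipoproteins stimulate TLR2. So your GFP wells may well exceed medium, and subtracting them could erase a real effect of your test protein.

Keep a polymyxin B step, which strongly reduces this activity even though the strain is sold as endotoxin-free. Rotate the GFP at 1 mg/ml with 200 µl of washed resin per milligram for 8 hours at room temperature, then filter and remeasure it. Test matched doses from before and after on THP-1 reporters carrying added TLR4, MD2 and CD14. A line without those additions can give a fine lipopeptide curve and still underreport your sample. Accept the control when 20 µg/ml is indistinguishable from buffer.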